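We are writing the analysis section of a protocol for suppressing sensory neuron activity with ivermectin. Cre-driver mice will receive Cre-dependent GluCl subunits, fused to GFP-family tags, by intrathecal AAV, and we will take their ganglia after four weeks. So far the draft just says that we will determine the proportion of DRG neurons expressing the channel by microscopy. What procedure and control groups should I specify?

Specify RNAscope or a similar amplified hybridisation assay for tag mRNA. Immunostaining is the usual choice, but these fusions can be too faint in injected animals for a dependable positive or negative call, which probably lowers the count.

Buy a tag-matched eGFP probe and control probes before the cull. Keep fixed cryosections RNase-free, treat with peroxide and protease, and hybridise at 40°C for two hours. Amplify, develop and add a neuronal costain. Verify RNA quality with the positive-control probe.

Take your threshold from identically processed and imaged negative-probe sections, as mean background plus two standard deviations. Calculate the proportion above it among at least 300 or so neurons per animal.

Include Cre-negative mice given the same viruses, because leak can only appear where vector is present. Also check cell identity and spinal cord spread. Describe the outcome as mRNA for either subunit, which does not establish functional channels.

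The concern about staining rests on limited qualitative observation. Antibodies are acceptable if a pilot in injected ganglia gives distinct positives that agree with hybridisation on adjacent sections.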